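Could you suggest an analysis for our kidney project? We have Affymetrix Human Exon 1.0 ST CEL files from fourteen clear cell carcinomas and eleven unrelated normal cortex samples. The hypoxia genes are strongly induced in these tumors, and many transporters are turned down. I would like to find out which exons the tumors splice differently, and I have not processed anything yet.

Summarize exons and genes alike with RMA, running `apt-probeset-summarize -a rma` once with `-s` (core probesets) and once with `-m` (core meta-probesets). Avoid combining PLIER exons with IterPLIER genes. IterPLIER reports larger expression changes, so your hypoxia genes would seem to skip exons and your transporters to include them.

For expressed exons, subtract gene from exon log2 signal in each sample, then test tumor against normal. That group difference is the splicing index. Before trusting it, plot it against gene log2 fold change and confirm that the correlation is near zero.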